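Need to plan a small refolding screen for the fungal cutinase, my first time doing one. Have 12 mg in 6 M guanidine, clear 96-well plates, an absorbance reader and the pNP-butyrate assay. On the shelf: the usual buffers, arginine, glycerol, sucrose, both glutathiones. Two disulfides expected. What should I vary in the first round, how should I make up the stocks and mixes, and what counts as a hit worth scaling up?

Vary pH, additive and redox mix first, keeping protein at 0.05 mg/mL. I'd cross three buffers (50 mM MOPS pH 7, Tris pH 8 and Tris pH 8.8) with four additives (none, 0.5 M arginine, 20% glycerol and 0.4 M sucrose) and three reduced/oxidised glutathione mixes (none, 2/0.2 mM and 1/1 mM). Those 36 conditions fit on one plate in duplicate and use under 1 mg.

Make 1 M buffers, 1 M arginine adjusted to each pH, 50% glycerol and 1.6 M sucrose. Prepare fresh, neutralised glutathione mixes at ten times final strength. Reduce 1 mg of protein at 2.5 mg/mL in 6 M guanidine, pH 8, with 5 mM DTT for an hour. If it already contains more reductant, desalt it into guanidine first.

Each well gets 10 µL buffer, 20 µL redox mix, additive (100 µL arginine, 80 µL glycerol or 50 µL sucrose) and water to 196 µL. Add 4 µL protein last and mix immediately. Seal and leave overnight at 4 °C, alongside a matching plate without protein.

If your arginine is the free base rather than the hydrochloride, also try it untitrated in spare wells, since its alkalinity may itself limit aggregation. Set 40 mM phosphate, 100 mM NaCl to pH 8, then add arginine to 100 mM and record the pH (roughly 10 to 10.5) without correcting it. Use 100 µL in place of buffer and additive. High pH may not suit your cutinase, so compare with a portion titrated back to pH 8.

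Let the plates warm so they don't fog, then read turbidity at 340 nm. Assay 5 µL from each well in 200 µL of 0.5 mM pNP-butyrate at pH 7.5, following the initial rate at 405 nm and diluting if it's too fast. Subtract the matching blanks, because the substrate hydrolyses spontaneously and glutathione speeds that up.

A hit has activity several times its blank in both duplicates, with little turbidity. Rank by activity, since clear wells can contain misfolded protein. Take the best three to 10 mL, dialyse, spin and scale up whichever retains the most total activity, choosing the simplest if they're close. If nothing is active, check the assay with any lipase or esterase, then repeat at 0.02 mg/mL for 48 hours.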